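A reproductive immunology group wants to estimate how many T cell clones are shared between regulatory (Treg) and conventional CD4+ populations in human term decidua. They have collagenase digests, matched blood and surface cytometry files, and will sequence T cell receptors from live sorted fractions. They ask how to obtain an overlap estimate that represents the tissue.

A clone's expected count in either tube is proportional to its abundance multiplied by its probability of passing that gate. Detecting sharing requires passage through both.

Requiring low CD127 removes CD127-positive decidual Tregs. Requiring PD-1 negativity removes PD-1-high FOXP3-negative cells, probably expanded conventional effectors. Either restriction can therefore hide shared clones.

So drop both, sorting CD25-high CD26-low against CD25-low/intermediate cells, with a gap between. Blood keeps CD25/CD127 gating.

Since findings are sparse and inconsistent across labs, measure recovery and purity by FOXP3/Helios staining of spare cells. Contamination can create false sharing.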